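In Arabidopsis suspension-culture protoplasts, the usual overnight rest after transfection raises the basal light of an ARR5 luciferase reporter and severely reduces its induction by cytokinin. Start reading about six hours after transfection instead. Watch for this loss in any transient assay of an inducible reporter, especially if mock wells are bright and treatment adds little.

One possible explanation is that accumulated luciferase masks the induction. Alternatively, the plasmid may become less inducible overnight.

Even at six hours, the reporter alone gives only a small, though reproducible, response, because the supply of B-type response regulators limits it. To enlarge it, co-transfect 0.5–2 µg of plasmid encoding the B-type regulator ARR2 with 3 µg of reporter, equalising total DNA with empty vector. This roughly doubles basal light but raises the cytokinin-specific signal about sevenfold or more.

The larger signal comes at a price, because ARR2 hides some inhibitors. The A-type regulators ARR4, ARR7 and ARR15 block induction of the reporter alone but fail to block it with added ARR2. ARR22 inhibits in both settings. Test every candidate with and without ARR2, and never reject one on the ARR2 wells alone. Use wild-type ARR22 as an inhibiting control and non-phosphorylatable ARR22 as an inactive one.

A workable schedule is to add 200 µM D-luciferin at six hours and read every five minutes. After one hour, add 1 µM trans-zeatin or mock, and read for ten more hours. Subtract the area under the mock curve from that under the treated curve to get the cytokinin-specific signal. Without ARR2, this difference is small and can miss real inhibition, so also compare the curves and their total areas.

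Neither the overnight penalty nor the benefit of ARR2 extends to native ARR5 and ARR7 transcripts measured by RT-qPCR. These respond as well at sixteen hours as at six, and added ARR2 raises their baseline and reduces their inducibility.

Six hours beats overnight but is not an established optimum, and promoters differ: a WUS reporter typically needs eight hours and gains only about twofold from ARR2. With other cells, promoters or luciferases, try an early start first, and check before relying on either timing. From one protoplast batch, compare mock and treated wells at six to eight hours and after an overnight rest, with and without ARR2 if the signal is cytokinin. Choose the time that gives the largest treated-minus-mock signal relative to replicate scatter.

For the ARR5 luciferase assay, start reading at six hours, add ARR2 to enlarge the response, and score every candidate inhibitor both with and without it.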